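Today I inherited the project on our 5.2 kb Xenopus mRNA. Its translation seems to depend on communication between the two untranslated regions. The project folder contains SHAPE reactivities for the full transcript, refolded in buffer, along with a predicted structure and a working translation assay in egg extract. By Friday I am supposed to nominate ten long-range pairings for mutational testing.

Ordinarily I would take the least reactive helices from the SHAPE-directed model, but that assumes the functional contacts dominate in buffer. Anything fleeting or dependent on egg proteins could be penalized out of the prediction. Sampling harder or nudging the slope and intercept may leave it hidden.

So I need a purely thermodynamic fold too. I will sample both at full length, with no distance cap and no unverified constraints. I will nominate four shared helices and three unique to each run, going by pairing probability within each set. That allocation is a guess, and I do not know how many false leads to expect.

I must resist crossing out thermodynamics-only helices for having reactive strands or convincing local partners. Those features only describe the refolded sample. Complementary segments lying close together in the SHAPE model can serve as speculative backups.

Translation will be my check. Relative to wild type, each compensatory double must clearly beat both singles and their product. I will repeat weak effects with competitor mRNA.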